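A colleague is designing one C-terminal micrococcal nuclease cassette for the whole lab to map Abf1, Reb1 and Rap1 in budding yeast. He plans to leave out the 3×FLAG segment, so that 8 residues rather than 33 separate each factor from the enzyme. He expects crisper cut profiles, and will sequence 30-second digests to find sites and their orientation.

The timing is sound, but the deletion brings risk without improving resolution. Abf1 will still cut both flanks, and Reb1 will still cut mainly upstream. Rap1 cleaves only with the longer linker, so this cassette would cost him one of his three maps.

The 30-second samples are suitable for calling sites, and they also give orientation where cleavage is one-sided, as with Reb1. Any poor-motif peaks from longer digests would need separate confirmation. He should restore the 3×FLAG segment and distribute the 33-residue cassette.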